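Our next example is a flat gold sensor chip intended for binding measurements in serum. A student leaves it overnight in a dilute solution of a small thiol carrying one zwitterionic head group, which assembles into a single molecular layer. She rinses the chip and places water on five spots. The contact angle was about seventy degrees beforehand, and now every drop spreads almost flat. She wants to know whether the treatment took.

She can reasonably conclude that it did. When would we distrust such good wetting? We would worry if polymer had grown unchecked from a hydrogel implant, where a layer micrometres deep can roughen the surface and increase scarring. Here the coating is one small molecule deep. There are no growing chains to build that roughness, so the spreading drops mean what they usually mean: polar groups now cover the gold. She should compare a chip treated with solvent alone, then carry on with her normal check of background binding in serum.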